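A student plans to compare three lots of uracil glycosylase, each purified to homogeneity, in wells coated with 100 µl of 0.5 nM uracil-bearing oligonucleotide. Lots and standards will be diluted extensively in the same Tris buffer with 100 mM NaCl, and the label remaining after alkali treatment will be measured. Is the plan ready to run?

Reading samples against clean standards is risky whenever the samples bring along something that hinders detection. In seawater extracts, for example, negatively charged surfactants hide positively charged ones from a measuring dye. On these plates, crude nuclear extract reads low unless competitor DNA is included, and worsens above roughly 0.5 µg per well, probably because other proteins cover the scarce substrate.

That interference requires the rest of the extract, however, and the student's lots contain only glycosylase. Samples and standards meet the substrate on equal terms, so the plan is ready without competitor. She should fit the standard curve, convert readings that lie clear of its plateau, and compare the lots.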